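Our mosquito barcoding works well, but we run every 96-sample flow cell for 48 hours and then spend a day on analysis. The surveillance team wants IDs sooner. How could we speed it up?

Stop the run much earlier and analyse while it sequences. For 96 COI amplicons, one to three hours on a healthy MinION flow cell is usually enough, since each specimen needs only about 50 to 100 good reads. Same-day IDs are realistic.

Check this on a previous run by using the read timestamps to extract the first one, two and four hours, then comparing the IDs with your final calls. Take the earliest point where they agree and add a margin.

- Basecall live with the high-accuracy model. If basecalling is what consumes your analysis day, an NVIDIA GPU is the best purchase.
- Cap each sample at about 200 reads before building consensuses, as more mostly adds computing time. ONTbarcoder 2 can do this work during the run if you use tagged primers.
- Search all consensuses together against a local, curated mosquito database, which avoids online queues.
- Report clear matches immediately and review the rest separately. Groups such as the Culex pipiens complex need another marker however long you sequence.
- Balance the pool by band strength, because the weakest samples set the run time. Repeat failures in the next batch.

Stopping early also lets you wash and reuse the flow cell for smaller, more frequent batches. Alternate barcode sets so that carryover cannot become a false detection.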